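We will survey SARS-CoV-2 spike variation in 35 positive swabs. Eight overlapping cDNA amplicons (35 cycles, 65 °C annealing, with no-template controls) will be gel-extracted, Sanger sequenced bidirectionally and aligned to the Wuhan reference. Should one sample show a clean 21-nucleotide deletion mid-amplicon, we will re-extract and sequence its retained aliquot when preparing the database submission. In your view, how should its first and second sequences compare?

Let's start with what a clean deletion means in a Sanger trace. We are reading the whole population of amplified molecules, so a substantial mixture of deleted and full-length products would give double peaks from the junction onwards. Single peaks in both directions tell us that the deleted form dominates the product. Losing 21 nucleotides removes seven codons' worth of sequence and preserves the reading frame, which is quite plausible for spike, especially in its tolerant surface loops.

Could we have made the deletion in the tube? Reverse transcriptase or polymerase can skip across a hairpin or between short repeats. But to give a clean trace, that product would have to displace nearly all the correct copies. With an ordinary positive swab, we start from many templates, and a rare skip stays rare. Being 21 bases shorter gives little advantage in an amplicon of several hundred bases, even over 35 cycles. We would need both a sample down to a few templates and an error at the very start, which is an unlikely combination. The deletion also lies well away from the primers, so mispriming is a poor explanation.

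Could gel extraction have selected one member of a mixture? On a routine agarose gel, products of this size differing by 21 bases run almost together, so we would normally cut out both and see the mixture in the trace. It would take unusually good separation and a selective cut to hide a major full-length population.

So we should expect the second sequence to match the first, with the same 21-nucleotide deletion, the same flanking sequence and the same substitutions. The retained aliquot holds the same viral population, with no intervening growth to change it. Alignment software might place the gap slightly differently if the junction contains a repeat, but the underlying sequence will be the same, and we can submit it as that sample's confirmed consensus.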